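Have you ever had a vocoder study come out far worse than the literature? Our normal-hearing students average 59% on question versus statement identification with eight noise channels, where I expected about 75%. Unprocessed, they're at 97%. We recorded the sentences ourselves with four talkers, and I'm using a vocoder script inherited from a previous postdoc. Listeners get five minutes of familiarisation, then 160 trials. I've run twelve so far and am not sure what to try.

I'd suspect the script's envelope cutoff first. Eight noise channels don't resolve harmonics, so listeners rely heavily on periodicity in the envelopes, which a cutoff of 50 Hz or below removes. Even 160 Hz loses much of it for female voices. Try 400 Hz, or match the study behind your 75%, including its frequency range and filter slopes.

To check, vocode a harmonic complex gliding from 100 to 200 Hz and look for that modulation in a high channel's envelope. Also confirm that the script's assumed sample rate matches your recordings.

Next come the talkers, so split your existing scores by voice. Near-chance results for the higher voices point to weak periodicity cues. Your talkers may also mark questions almost entirely with pitch, whereas other recordings can carry duration and intensity cues that survive vocoding. Measure the final syllables in Praat, and if possible run the published materials through your script.

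Five minutes of familiarisation could also be short. If scores improve between the first and last 40 trials, add 15 minutes of practice with feedback on separate sentences.

Pause recruitment and compare old and revised processing in three or four listeners, keeping your first twelve separate if anything changes. If the script checks out and training doesn't help, 59% may be right for your materials, and adding a 16-channel or sine-carrier condition should help lift scores off the floor.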